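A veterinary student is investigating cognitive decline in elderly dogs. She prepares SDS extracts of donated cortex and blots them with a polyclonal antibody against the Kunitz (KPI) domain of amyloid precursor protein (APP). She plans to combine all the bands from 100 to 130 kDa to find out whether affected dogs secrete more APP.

What could her combined value get wrong?
It could include a band near 100 kDa, possibly immature APP or APLP2, unrecognised by sAPPα and sAPPβ antibodies. Evidence is limited to a few human extracts, so dogs need checking.

Which band should she measure?
She should co-probe with cleavage-specific anti-sAPPα that recognises canine protein, then box only the KPI band overlapping the upper sAPPα band.

Would an increase prove greater secretion?
No. SDS also extracts full-length APP, so this measures pooled APP-KPI. The increase must also appear with a cleavage-specific antibody.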